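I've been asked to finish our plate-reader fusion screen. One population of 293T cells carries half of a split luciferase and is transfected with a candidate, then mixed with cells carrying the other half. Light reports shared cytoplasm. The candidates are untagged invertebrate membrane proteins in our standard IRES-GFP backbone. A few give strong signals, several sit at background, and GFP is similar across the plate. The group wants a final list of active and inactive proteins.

What catches my eye is that GFP shares a transcript with each candidate. Reading light instead of counting syncytia doesn't remove that concern, because the cells still have to fuse. If the cassette keeps a marginal protein from fusing them, the luciferase halves never meet. Even fluorescence tells me little about how much candidate was made, since GFP has its own translation start. Dividing by GFP won't recover a missing signal either.

I can keep the clear hits. Everything at background needs recloning as a lone, untagged ORF in one backbone, and so do the hits if we rank them. I'll plate old and new versions together, with empty vector, a known fusogen and separate GFP wells, and read them at identical times. Nuclear and actin staining can confirm new positives. Epitope tags can wait, as they bring their own artifacts.

The basis for this worry is qualitative and may not extend to our proteins. The paired wells will tell me, and I'll write the list from the cassette-free results.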